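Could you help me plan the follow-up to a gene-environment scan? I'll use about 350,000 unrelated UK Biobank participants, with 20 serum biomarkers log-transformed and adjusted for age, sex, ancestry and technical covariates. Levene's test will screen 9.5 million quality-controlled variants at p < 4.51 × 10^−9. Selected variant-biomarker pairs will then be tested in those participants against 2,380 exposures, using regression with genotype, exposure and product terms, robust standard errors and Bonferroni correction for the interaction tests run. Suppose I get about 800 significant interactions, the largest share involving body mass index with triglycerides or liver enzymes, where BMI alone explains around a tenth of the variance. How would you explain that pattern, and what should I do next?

If a variant's effect grows with adiposity, its carriers will have more variable biomarker values, which is what Levene's test detects. That fits the biology, since adiposity drives liver fat and triglyceride output. BMI is also precisely measured in nearly everyone, which favours detection.

I did wonder whether screening and testing the same people could manufacture the pattern. With BMI explaining a tenth of the variance, the two statistics have a null correlation of roughly 0.4. However, your threshold admits only about one chance pair across all 20 scans. For real variance loci, selection would typically add well under one unit to an interaction z-score that must exceed about five. That could promote borderline hits, but could not generate hundreds.

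I would read the pattern as adiposity modifying genetic effects on log triglycerides and liver enzymes. Next, use conditional models to reduce the 800 hits to independent signals, plot genotype effects across BMI strata, see which persist after rank-normalising the biomarkers, and replicate the leading interactions in another cohort.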